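Take every glowing outline for a fetal vessel, and you will misread a mouse placenta labelled with Cdh5-CreERT2. This genetic tag for vessel lining also marks some trophoblast, the tissue bordering maternal blood, probably because it expresses Cdh5 too.

Likewise, the dye QUMA-1 picks out four-stranded RNA in human cells, yet in fixed malaria parasites much of its glow comes from DNA. Both labels owe their reputations to surroundings with fewer competing targets.

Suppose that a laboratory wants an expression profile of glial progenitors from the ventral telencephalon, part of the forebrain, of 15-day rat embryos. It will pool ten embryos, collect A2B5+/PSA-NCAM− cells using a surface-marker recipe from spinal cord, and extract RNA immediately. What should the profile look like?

Here too a label has moved to new surroundings and may catch bystanders. Their RNA would be attributed to progenitors, just as trophoblast is mistaken for vessels.

Suspect a partly neuronal profile. In the adjoining dorsal region, roughly 78% of cells selected this way are neurons, which stricter sorting cannot remove. The ventral share needs its own measurement, by staining for the neuronal protein βIII-tubulin. A stain won't clean an extract, however. If neurons appear, grow the cells for about a week on fibronectin/laminin in serum-free medium with 10 ng/mL of the growth factor bFGF, passaging twice. Neurons attach and survive poorly there, and the method works for both regions. Restain a sister culture before extracting.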